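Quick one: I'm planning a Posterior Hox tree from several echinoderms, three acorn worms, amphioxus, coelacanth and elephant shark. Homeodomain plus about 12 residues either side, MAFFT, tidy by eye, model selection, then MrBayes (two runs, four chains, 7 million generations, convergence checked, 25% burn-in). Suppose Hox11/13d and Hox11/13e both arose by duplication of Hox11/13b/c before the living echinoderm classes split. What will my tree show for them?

You have only about 84 alignment positions, many nearly invariant, to resolve duplications roughly half a billion years old. That is usually enough to recognise a gene across species, but often too little to recover the order in which paralogues arose, particularly among Posterior Hox genes with their uneven rates.

I'd expect the Hox11/13d sequences from the different echinoderm classes to form one clade and the Hox11/13e sequences another, probably with good support if each acquired distinctive residues before the classes split. Both will most likely fall in a broader group with echinoderm Hox11/13b/c and acorn worm Hox11/13b and c, apart from Hox9/10, Hox11/13a and the chordate genes.

Within that group, don't count on seeing the true duplication history. If the duplications happened after echinoderms separated from acorn worms, the true tree unites d, e and echinoderm b/c to the exclusion of the worm genes. But the branch defining that grouping may have carried only a few substitutions, since overwritten, so your consensus could easily show a polytomy or a weakly supported alternative. Seven million generations and good convergence mean that you have sampled that uncertainty properly, but they add no signal.

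So run it to assign the genes and to show that they predate the class splits. An unresolved connection to b/c would be entirely compatible with your scenario, and shared motifs outside the homeodomain would be your next evidence on parentage.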